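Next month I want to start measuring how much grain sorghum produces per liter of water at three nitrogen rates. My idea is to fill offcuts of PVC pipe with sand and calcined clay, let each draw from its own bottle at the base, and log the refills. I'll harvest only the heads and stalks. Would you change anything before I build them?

Yes, slip an open-bottomed polyethylene sleeve into each pipe before filling. Soybean in such columns grows stunted and shallow-rooted without one, and matures healthily with one. Whether sorghum follows suit is uncertain, but stunting could distort both yield and water use. Go without only if lined and bare sorghum clearly thrive equally to maturity in your setup. Check your clay through to maturity as well: Turface wicks well yet leaves those soybeans spotted and often dead, whereas Safe-T-Sorb supports them. Build yours with sleeves and Safe-T-Sorb.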